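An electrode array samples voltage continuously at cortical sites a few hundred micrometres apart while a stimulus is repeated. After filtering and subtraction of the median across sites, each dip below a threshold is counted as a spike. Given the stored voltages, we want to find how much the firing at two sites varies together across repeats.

Write the voltages as X = S + B, local spikes plus background. Median subtraction leaves B partly correlated, so it triggers simultaneous crossings despite normal waveforms. If these make up a fraction c of Poisson-like counts, r_observed ≈ c + (1 − c)r_true.

We therefore need uncorrelated background before thresholding. If B has covariance C = EΛEᵀ, then W = E(Λ + εI)^(−1/2)Eᵀ, with small ε, gives WCWᵀ ≈ I. Since B is unobserved, build W from X first, exclude events beyond 3σ in WX, and rebuild it from the remaining X. Threshold the complete, newly whitened recording, starting at −6σ.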